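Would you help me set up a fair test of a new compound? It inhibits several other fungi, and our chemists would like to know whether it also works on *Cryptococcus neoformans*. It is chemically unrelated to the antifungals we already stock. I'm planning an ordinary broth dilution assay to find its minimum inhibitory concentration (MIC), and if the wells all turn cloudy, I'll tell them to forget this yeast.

Test in 5% CO2 as well as air before telling them that. In *C. neoformans* broth cultures, the antifungal MBX-7591 is inhibitory in CO2 and nearly inactive in air, and CO2 also increases susceptibility to triazoles. If your compound behaves similarly, the ordinary assay would discard a useful lead.

Make duplicate plates of twofold dilutions in RPMI 1640 with 165 mM MOPS, pH 7, including growth and sterility controls. Use one inoculum, at a final 1,000 cells/mL in 200 µL, and breathable seals. Give each atmosphere one plate for 72 hours at 35°C. Provided the controls grow well and the pH holds, report the lowest visibly clear concentration from each. A reproducible fourfold or greater drop counts as real.

You may be wondering, "Is CO2 certain to bring out activity in ours?" No, the effect belongs to those other drugs, and yours may not share it. Finding out costs one extra plate. Pursue the compound if it is usefully potent in either atmosphere, and set this yeast aside if it fails in both.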